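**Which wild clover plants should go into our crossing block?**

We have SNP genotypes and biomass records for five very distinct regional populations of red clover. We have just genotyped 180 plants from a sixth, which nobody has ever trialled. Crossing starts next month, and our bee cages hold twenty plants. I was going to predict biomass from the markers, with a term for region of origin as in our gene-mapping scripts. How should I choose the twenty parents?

**Best answer**

Such data arise when separated populations diverge at alleles that may still segregate among your candidates. A fixed region term discards that between-population information, usually worsening even within-population ranking. Fixed principal components occasionally do far worse, probably by extrapolating.

Choose your twenty by genomic BLUP with only an intercept fixed: y = μ + u + e, where u has covariance proportional to genomic relationships across all six populations.

Evidence is mixed, so compare models by withholding whole populations and correlating predictions with biomass within each. Random cross-validation hides the damage.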